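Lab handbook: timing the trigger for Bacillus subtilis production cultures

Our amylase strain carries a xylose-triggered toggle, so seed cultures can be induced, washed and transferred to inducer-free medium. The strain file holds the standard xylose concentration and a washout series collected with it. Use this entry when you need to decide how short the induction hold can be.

1. Test 1, 2.5, 5 and 10 times standard xylose, because a series at one dose can exaggerate the necessary hold severalfold.
2. Pair every dose with 15, 30 and 60 minutes and a proven hold. Gains in this organism are uncertain, so they need measuring.
3. Wash twice and regrow for several doublings before counting switched cells, since only lasting activation matters.
4. Increase xylose until it stops helping or slows growth, because small increases can miss the threshold.
5. Record the shortest adequate hold with its concentration, since weaker doses may need longer.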